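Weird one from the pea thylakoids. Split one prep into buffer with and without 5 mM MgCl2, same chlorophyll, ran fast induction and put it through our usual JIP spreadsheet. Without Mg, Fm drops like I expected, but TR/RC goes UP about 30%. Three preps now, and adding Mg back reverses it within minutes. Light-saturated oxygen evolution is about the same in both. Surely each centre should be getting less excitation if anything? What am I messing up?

You're probably not messing anything up. The likeliest cause is a loss of excitation sharing between PSII units, which the standard JIP calculation ignores.

TR/RC is calculated as M0/VJ, assuming that variable fluorescence is proportional to the fraction of closed centres. With Mg, excitation reaching a closed centre can move to an open neighbour, so fluorescence lags behind closure, the rise is sigmoidal and TR/RC is underestimated. Without Mg, the membranes unstack, connectivity falls and the rise becomes more exponential. The normalised initial slope can then increase even if each centre receives less excitation. The lower Fm from spillover to PSI and the quick reversal both fit. Unchanged oxygen evolution argues against damage, though at saturation it says little about antenna size.

I'd check it in this order:

1. Normalise your existing traces between O and J, then subtract the plus-Mg curve from the minus-Mg curve. Repeat between O and 300 µs. A positive L-band near 150 µs in the second plot supports lost connectivity. A strong K-band near 300 µs in the first could suggest a donor-side effect, although your oxygen data make that unlikely.
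2. Calculate each trace's curvature C from reliable readings at 50, 100 and 300 µs and 2 ms (FJ), using F50 as the origin throughout. Multiply its fluxes by 1 + C and see whether the increase disappears or reverses.
   - W = (F100 − F50)/(FJ − F50)
   - WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   - C = (WE − W)/[VJ × W × (1 − WE)]
3. Record both samples with 10 to 20 µM DCMU, added in darkness, at identical chlorophyll and light intensity. Use a flash weak enough to resolve the early rise. This removes differences in QA reoxidation, which also affect VJ. Expect a sigmoid with Mg and a more exponential rise without it.
4. Compare the areas above those DCMU curves, each normalised to its own Fv. The reciprocal estimates the average closure rate, and I'd expect it to be similar or lower without Mg. For trapping per open centre at the start, fit a model that includes connectivity.

Keep monovalent salt low and identical, around 10 mM, because 100 mM or more can restack the membranes. Report the spreadsheet value as apparent TR/RC, alongside the corrected value and the connectivity evidence. Curvature may have other causes, so treat the corrected value as a model estimate and check it against the DCMU results.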